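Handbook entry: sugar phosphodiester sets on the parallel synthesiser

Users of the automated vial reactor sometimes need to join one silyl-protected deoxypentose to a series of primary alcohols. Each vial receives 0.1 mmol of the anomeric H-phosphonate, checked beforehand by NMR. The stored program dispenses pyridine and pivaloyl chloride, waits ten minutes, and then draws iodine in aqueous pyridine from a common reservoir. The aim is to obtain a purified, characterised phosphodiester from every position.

1. **Replace pyridine with 2,6-lutidine in both the solvent and oxidant reservoirs, and flush their lines.** This matters most. Under the stored program, pyridine can substitute for the activated anomeric phosphorus group, yielding substantial N-glycosyl pyridinium salt in every vial. Lutidine is too hindered to attack readily, and both stages need that protection.

2. **Strip the sugar salt from toluene and vacuum-dry it overnight.** Moisture would waste the coupling agent.

3. **Dispense 1–2.4 mL of dry lutidine and 0.4–0.5 mmol of alcohol per vial.** Mix for ten minutes so that the alcohol is available when activation begins.

4. **Meter in pivaloyl chloride slowly at room temperature.** Use 0.45 mmol for simple alkanols. If allylic alcohols give pivaloylated by-products, try 0.25 mmol with 0.5 mmol of alcohol and less solvent.

5. **Extend the hold to about 22 hours and sample for ³¹P NMR.** Ten minutes is far too short in this solvent. Advance each vial once coupling finishes, because cyclic disiloxane groups open on prolonged exposure.

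6. **Cool to 0 °C and deliver 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water.** Allow one hour for oxidation. Prepare this solution yourself, since commercial synthesiser oxidants often contain pyridine.

7. **Add thiosulfate in triethylammonium bicarbonate buffer, then extract with chloroform.** This destroys leftover iodine while protecting the product from acid.

8. **Purify on silica, eluting with chloroform containing 1% triethylamine and 0–10% methanol.** Repeat if necessary, and finish with a buffer wash to secure the stable triethylammonium salt.

9. **Verify each linkage in CDCl₃.** The diester resonates at approximately −2 ppm, and a 6–7.5 Hz coupling to the anomeric proton shows that phosphorus remains attached. Signals near −5 or −9 ppm point to pivaloylated impurities.

10. **Order material assuming roughly 40% yield.** Experience across sugars is limited and the advantage over pyridine has not been quantified, so run a single vial before filling the block.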